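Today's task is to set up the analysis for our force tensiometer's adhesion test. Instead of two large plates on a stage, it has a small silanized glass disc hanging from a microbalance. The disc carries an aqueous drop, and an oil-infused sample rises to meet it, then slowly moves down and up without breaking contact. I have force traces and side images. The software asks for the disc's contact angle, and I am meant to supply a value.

Each trace arises while sample oil can climb the drop and reach the disc. There it may form a pinning ridge rather than a slippery film, so one angle will not do. I expect the sample end to do the sliding while the disc's angle sweeps perhaps twice its dry range, without plateaus. I will measure angle and radius at both ends in every frame and use those values. Since this disc is untested, I will also cycle a sessile drop on it before and after oiling, looking for a widened range.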